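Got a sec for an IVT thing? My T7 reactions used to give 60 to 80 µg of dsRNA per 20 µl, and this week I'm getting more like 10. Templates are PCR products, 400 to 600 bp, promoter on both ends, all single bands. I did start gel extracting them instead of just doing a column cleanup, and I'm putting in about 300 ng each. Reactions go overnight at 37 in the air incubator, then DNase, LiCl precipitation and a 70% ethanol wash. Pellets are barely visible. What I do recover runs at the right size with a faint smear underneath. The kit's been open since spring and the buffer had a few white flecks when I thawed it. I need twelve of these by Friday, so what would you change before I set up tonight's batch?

Go back to column cleanup tonight. Gel extraction is my main suspect, since guanidine carryover inhibits T7, UV damages the template, and residue can inflate your DNA reading. With single bands, you don't need it.

I'd also change these:

- Warm the buffer to 37 °C and vortex until the flecks dissolve, or replace it if they won't. Assemble at room temperature, because spermidine precipitates DNA in the cold.
- Use about 1 µg of fresh PCR product per 20 µl.
- Incubate in a thermocycler with a heated lid to prevent evaporation.
- Precipitate with 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, as LiCl can be less efficient for dsRNA. Free nucleotides will inflate the A260, so check amounts on a gel.

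Include the kit's control template and one gel-extracted template, then run 1 µl of a 1:10 dilution of each reaction before precipitating. If only the gel-extracted one is weak, you've fixed it. If everything is weak, including the control, borrow or buy a fresh kit. Strong bands followed by poor yields point to recovery. A faint smear is common, so fresh RNase-free water is enough for now.

For Friday's sake, double the reactions to 40 µl and save some PCR product for a rerun.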